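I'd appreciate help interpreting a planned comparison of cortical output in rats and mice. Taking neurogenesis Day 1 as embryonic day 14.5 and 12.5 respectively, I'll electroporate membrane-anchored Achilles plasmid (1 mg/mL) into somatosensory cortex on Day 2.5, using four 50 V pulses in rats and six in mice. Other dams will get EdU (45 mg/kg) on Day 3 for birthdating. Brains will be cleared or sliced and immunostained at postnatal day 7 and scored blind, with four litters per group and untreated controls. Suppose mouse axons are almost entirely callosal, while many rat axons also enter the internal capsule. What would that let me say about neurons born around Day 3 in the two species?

Electroporation delivers plasmid to progenitors lining the ventricle. Their daughters inherit it, and further divisions dilute it, so the brightest neurons are generally those born in the first day or two afterwards. Your Day 2.5 electroporation, at about E16 in rats and E14 in mice, therefore labels a cohort that overlaps well with the Day 3 EdU pulse. Membrane-anchored Achilles then shows where that cohort sends its axons. Callosal axons come largely from upper-layer neurons, with some from deeper layers, whereas axons entering the internal capsule come mainly from layers 5 and 6.

Could four pulses versus six produce the difference? Pulse number mainly affects how many cells take up plasmid and how brightly they label. To explain your result, it would have to hide a whole projection class in mice, although they receive more pulses and their callosal axons are visible. That is very unlikely.

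You could therefore conclude that, around Day 3 on your alignment, rat progenitors are still producing deep-layer neurons that project subcortically, while mouse progenitors have largely moved on to callosal and other upper-layer types. That supports a longer period of deep-layer production in rats. The EdU brains should agree, with strongly labelled rat neurons lying deeper and more often expressing CTIP2 or TBR1, and mouse neurons concentrated in layers 2 to 4 and expressing CUX1. Report these distributions using the litter as your replicate.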